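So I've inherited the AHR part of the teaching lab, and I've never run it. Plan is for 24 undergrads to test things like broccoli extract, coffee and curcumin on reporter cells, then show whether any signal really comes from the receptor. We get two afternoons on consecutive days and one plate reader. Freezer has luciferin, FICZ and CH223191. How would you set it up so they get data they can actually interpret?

I'd have twelve pairs each test one substance with and without CH223191, dosing on day one and reading on day two. Assuming a firefly reporter, one 96-well plate per pair keeps the reader queue manageable.

- Seed about 20,000 cells per well in white, clear-bottomed plates the day before class.
- Have students add 10 µM CH223191 or vehicle, wait an hour, then dose in triplicate, with matched DMSO below 0.5%.
- Try filtered coffee and broccoli extract at 0.1, 1 and 5%, and curcumin at 1, 3 and 10 µM.
- Include vehicle, antagonist-only, cell-free and FICZ wells on every plate.
- On day two, inspect the cells for toxicity, add D-luciferin to 150 µg/mL and read live after ten minutes. Plot fold induction over vehicle.

Rehearse once with 1 to 100 nM FICZ, protected from light, and pick a dose that CH223191 clearly blocks. FICZ is metabolised quickly, so if the overnight signal is weak, dose on the second morning and read four hours later. Save those data as a backup.

Tell students that a blocked signal in healthy cells supports AHR involvement, but an unblocked one is inconclusive because CH223191 misses some agonists. GNF351 at 1 µM is a useful second antagonist if you can buy it. Curcumin may give little signal or inhibit, so have those pairs also combine it with FICZ.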